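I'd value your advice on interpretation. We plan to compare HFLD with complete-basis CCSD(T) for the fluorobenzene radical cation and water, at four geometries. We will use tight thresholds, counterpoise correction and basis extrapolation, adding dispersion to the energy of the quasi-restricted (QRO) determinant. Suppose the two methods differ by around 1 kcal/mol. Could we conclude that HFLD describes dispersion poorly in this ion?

You would be blaming one term for a discrepancy in a sum, while the other term contains an optional approximation. Errors from both arrive in the same number, so a choice made for convenience can pass for a defect of the method.

Your optional approximation is the QRO Hartree–Fock energy. In aromatic radical cation–water complexes, totals built on it typically miss by about the amount you suppose, although dispersion hardly changes between references. Absent spin polarization may be why, and the sign of the miss wouldn't identify the cause. You could end up rejecting a sound dispersion energy.

Restriction is compulsory only for dispersion, so keep that term and replace the other with the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energy. Typical errors are then about 0.2 kcal/mol, even though UHF serves these complexes poorly in MP2. Look at ⟨S²⟩ in both cation and complex. If it exceeds 0.75 substantially, say by 0.2, compare QRO and restricted open-shell totals as well. Otherwise, judge HFLD by the UHF-based total.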